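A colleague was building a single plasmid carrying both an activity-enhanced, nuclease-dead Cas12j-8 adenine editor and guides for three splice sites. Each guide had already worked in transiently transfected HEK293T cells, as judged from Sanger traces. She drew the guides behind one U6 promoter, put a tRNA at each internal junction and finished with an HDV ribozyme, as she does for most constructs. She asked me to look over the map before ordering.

I would order the cassette without the tRNAs or ribozyme. Her choice is understandable, because purified Cas12j needs its RuvC site to process arrays. In HEK293T cells, however, this RuvC-dead editor works about as well from a plain three-spacer array as from single guides, and editing persists without the ribozyme.

She should place three repeat-spacer units directly between U6 and the terminator, reusing her validated parts. That takes about 170–175 bases, to which the tRNAs alone would add about 140.

She should then compare this plasmid with each matching single-guide plasmid and their mixture. Using the same backbone and total DNA keeps the editor dose equal. If the array matches the mixture at each target base within replicate variation, she can keep it. If both trail the singles, guide dose or competition is the likely cause. If only the array trails, she can try reordering, a terminal repeat or a 3′ ribozyme, and then tRNAs. Those fixes are unproven, and the evidence for plain arrays is narrow, so the controls are worth running.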